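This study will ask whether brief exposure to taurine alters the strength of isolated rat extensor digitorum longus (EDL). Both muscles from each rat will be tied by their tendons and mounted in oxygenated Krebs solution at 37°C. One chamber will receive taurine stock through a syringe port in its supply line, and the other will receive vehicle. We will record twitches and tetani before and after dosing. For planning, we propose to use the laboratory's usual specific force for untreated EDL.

The dose enters through the supply line, so no needle enters the muscle. That determines which baseline applies. When isolated rat EDL is injected by two lengthwise passes of a 30G needle, maximal specific force promptly falls by about 30%, with or without fluid, and the design needs a lower baseline and a needle-only group. Our muscles are neither pierced nor held for injection. The usual untreated force is the right benchmark, and a standard paired analysis will serve.

1. We will choose the number of rats from the laboratory's untreated EDL force, its usual variation between paired muscles, and the smallest change worth detecting.

2. Within each rat, we will assign one muscle at random to taurine and the other to vehicle, alternating chambers between animals.

3. We will set optimal length, allow equilibration, and apply our normal acceptance criteria before dosing.

4. We will record a force-frequency series from 1 to 200 Hz, add equal volumes to the two supply lines, and repeat the series after the same exposure time.

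5. We will estimate cross-sectional area as muscle mass divided by the product of fiber length and tissue density. Maximal specific force is the highest tetanic force divided by that area.

6. For each muscle, we will calculate the change from its reading before dosing. Subtracting the vehicle muscle's change from its partner's accounts for drift over time and for the vehicle itself.

7. We will report absolute forces alongside the mean paired difference and its 95% confidence interval, and take that difference as the effect of taurine exposure.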